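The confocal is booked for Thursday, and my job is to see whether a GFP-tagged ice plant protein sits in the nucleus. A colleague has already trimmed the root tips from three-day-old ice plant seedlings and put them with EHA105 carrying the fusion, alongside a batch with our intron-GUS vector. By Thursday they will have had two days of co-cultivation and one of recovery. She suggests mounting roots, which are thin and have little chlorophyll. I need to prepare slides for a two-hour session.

The strain is A. tumefaciens EHA105, and in ice plant of this age it gives transient expression chiefly in the cotyledons. Roots show none by GUS staining. Trimming them increases the share of seedlings that express, but that does not make the cut a good place to look. I could spend both hours on beautifully clear roots and wrongly decide that the fusion is unstable.

So I will mount cotyledons and deal with the chlorophyll, using a narrow GFP emission window and uninfected cotyledons to judge background. I will take them from a dozen seedlings. About three in four should have expression there, although the share of expressing cells may be far smaller, so I must scan widely.

This pattern has thin support and comes from staining, so I will stain the intron-GUS seedlings whole to check it in our hands. Bacteria cannot splice that reporter. Blue cotyledons with no GFP in the fusion batch would send me to check the fusion and imaging settings, while no blue anywhere would suggest poor delivery.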